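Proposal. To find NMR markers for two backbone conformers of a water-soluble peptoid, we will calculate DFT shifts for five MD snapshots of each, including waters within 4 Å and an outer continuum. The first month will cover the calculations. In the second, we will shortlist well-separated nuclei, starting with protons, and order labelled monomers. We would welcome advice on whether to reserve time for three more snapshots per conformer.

Review. The number of replicates depends on why they differ. These each preserve one momentary configuration of a fluid environment, which introduces variation that an experiment would smooth out. A few extra replicates estimate that variation better without making it smaller.

Your water shells could thus leave the two shift distributions overlapping with eight snapshots as much as with five. The shortlist would be too short, and you might abandon monomers worth ordering. Most discrimination can disappear this way in disordered peptides. The finding is not uniform across labs, and remains a conjecture for peptoids. Averaging the effect away would probably take many water arrangements for each conformation.

I would give the reserved time to an opening check instead. Run the existing ten geometries with and without waters, and compare the standard deviations within each conformer. If the shells enlarge them, build the shortlist from continuum-only shifts (ε = 78.4), since a consistent loss of absolute accuracy cancels between conformers. Require a separation above 3.29 pooled standard deviations. Empirical predictors can rival DFT for ordinary peptides, but are not trained for your backbone, so DFT must stay in the schedule. Drop the priority for protons, because atom type is an unreliable guide in peptides, and screen every nucleus before ordering.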